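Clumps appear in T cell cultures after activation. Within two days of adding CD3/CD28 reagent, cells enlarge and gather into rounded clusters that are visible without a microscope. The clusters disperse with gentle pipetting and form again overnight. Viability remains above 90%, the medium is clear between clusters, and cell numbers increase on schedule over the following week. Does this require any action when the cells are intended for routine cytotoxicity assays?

No action is needed. This is what healthy T cell activation looks like: the cells enlarge and stick to each other through LFA-1 and ICAM-1. Clusters that disperse easily, with high viability and normal expansion, are a good sign, and they usually shrink as the cells rest down in the second week.

Keep feeding as usual, maintaining about 0.5 to 1 million cells per mL, and leave the clusters alone between splits. When setting up the cytotoxicity assay, remove any activation beads, wash into assay medium, and resuspend gently but thoroughly before counting so that your effector to target ratios are accurate.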